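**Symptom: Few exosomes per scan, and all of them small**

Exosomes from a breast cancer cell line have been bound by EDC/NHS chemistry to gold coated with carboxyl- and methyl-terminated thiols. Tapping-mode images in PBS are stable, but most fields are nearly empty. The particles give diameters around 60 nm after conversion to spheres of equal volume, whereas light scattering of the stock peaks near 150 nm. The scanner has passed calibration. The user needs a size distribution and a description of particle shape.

**Likely cause:** Suspect the mounting surface. Hydrophobic contact and direct amide bonds probably drag membranes flat, and rupture or selective capture can leave a population with about half the true diameter. Converting to spheres assumes intact, representative vesicles, so it cannot repair this. Loading more sample leaves the bias in place.

**Remedy:** Change to poly-L-lysine and glutaraldehyde on mica. Although a polycation sounds harsher, it tends to capture more exosomes and preserve more height.

1. Cleave the mica and cover it with 100–200 µL of 0.01% (w/v) poly-L-lysine. After 30 minutes, rinse well with PBS at pH 7.2.
2. Add 100–200 µL of 0.2% glutaraldehyde in water, wait 30 minutes, and rinse again.
3. Incubate with about 15 µL of exosomes in amine-free buffer for 30 minutes, then rinse.
4. Store under PBS and scan within a day in tapping mode, with a cantilever near 0.1 N/m.
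5. Record height H and width at half height W for about 100 particles.
6. Remove tip broadening with D = W cos θ − 2r(1 − sin θ), where r is the tip radius and θ its half-angle. This approximation suits rounded particles much taller than r.
7. Estimate each suspension diameter as (D²H)^(1/3) and plot H/D against it. A downward slope means larger vesicles flatten more. Mean H/D alone can mislead, because fragments may look round.
8. Compare the distribution with electron microscopy or light scattering of that stock, allowing for scattering's bias toward large particles.

**If trouble persists:** Sparse fields lacking large vesicles still suggest breakage or biased capture. Normal heights with excessive widths suggest aggregation. Try another surface and keep whichever better matches the independent sizes.

**Limits:** Expect H/D of only about 0.6–0.7 even on the mica, and label the shape as immobilized. The evidence is narrow and does not separate substrate, wettability and linker. Fully carboxylated or PEG-coated gold may behave differently, which step 8 will help you judge.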